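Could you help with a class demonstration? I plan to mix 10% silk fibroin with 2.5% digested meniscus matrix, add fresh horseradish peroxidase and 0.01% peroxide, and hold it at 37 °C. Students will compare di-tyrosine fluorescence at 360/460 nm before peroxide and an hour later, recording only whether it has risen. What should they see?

Your matrix contributes light at the product's wavelengths, and such overlap can mislead. Bacterial spores almost lacking dipicolinic acid can seem normal because other material absorbs the same ultraviolet light.

Here, the matrix's glow falls for about ten minutes once both reagents are present. Anyone measuring how much product forms would need matrix-only wells, zeroed where that fall ends, to compare the blend with its components.

Your students need only the direction. A fading background can shrink a rise but cannot create one, and this much silk gives the stronger signal. Expect a clear increase. Have them subtract the first reading from the second, just as you planned.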